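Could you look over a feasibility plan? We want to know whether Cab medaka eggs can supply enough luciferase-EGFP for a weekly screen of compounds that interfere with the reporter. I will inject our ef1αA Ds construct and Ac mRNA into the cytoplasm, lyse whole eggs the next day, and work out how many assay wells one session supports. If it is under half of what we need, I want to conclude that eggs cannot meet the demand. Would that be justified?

Not yet, because you would be judging eggs by the less productive injection site. Your construct gives about three and a half times the activity per unit protein after yolk injection, with modestly lower survival, which could close that gap.

Inject 2–4 nL of 10 ng/µL plasmid plus 100 ng/µL Ac mRNA into the yolk at the one-cell stage. Split a few clutches to include equal-volume cytoplasmic injections and uninjected controls. After one day at 28°C, compare whole-egg activity above background per injected egg. Base your feasibility decision on the better site.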